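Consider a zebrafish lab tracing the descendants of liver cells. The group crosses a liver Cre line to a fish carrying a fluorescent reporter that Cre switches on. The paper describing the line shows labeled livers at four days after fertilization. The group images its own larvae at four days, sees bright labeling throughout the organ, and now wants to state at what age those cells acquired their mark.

Such images arise when excision switches on a reporter permanently, so fluorescence could reflect recombination days earlier. Published dates are only upper bounds. Mouse AMH-Cre, usually cited at embryonic day 14–15, can label essentially all Sertoli cells by day 12.5, with target protein vanishing about a day later. Dating that onset requires sampling before day 12.5. Labs' results are mixed, so check each line yourself. For these fish, examine progressively younger stages until labeling is absent, then report the interval between the last negative and first positive stages.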